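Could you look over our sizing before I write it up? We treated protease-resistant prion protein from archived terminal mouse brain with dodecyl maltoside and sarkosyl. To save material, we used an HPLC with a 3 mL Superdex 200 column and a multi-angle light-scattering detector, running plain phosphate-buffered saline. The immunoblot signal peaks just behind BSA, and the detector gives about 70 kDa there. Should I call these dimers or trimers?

Use neither label yet. Large prions apparently stick to the matrix until the sample's trailing micelles release them near BSA, and a smaller column offers no protection. Those micelles weigh about 70 kDa and can dominate scattering, so both readings may describe detergent.

1. Most importantly, run the load and peak on sucrose velocity gradients beside monomer and size standards, including a gradient containing detergent. Match sample density to the gradient's top to prevent reaggregation at an interface. True small oligomers stay near the top.
2. Inject detergent alone at the sample's concentration. If it reproduces the scattering peak, don't assign that mass to protein.
3. Rerun with both detergents in the mobile phase. Earlier elution suggests adsorption.

If the methods disagree, report the sedimentation bound with source, stage and standards. Meanwhile, write "size undetermined, probably large multimers". Protease-resistant late-disease particles mostly weigh hundreds of kilodaltons to megadaltons, depending on the lab, although small oligomers can predominate early in infection or after in vitro amplification. Findings on this artifact are mixed, so check your own preparation.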